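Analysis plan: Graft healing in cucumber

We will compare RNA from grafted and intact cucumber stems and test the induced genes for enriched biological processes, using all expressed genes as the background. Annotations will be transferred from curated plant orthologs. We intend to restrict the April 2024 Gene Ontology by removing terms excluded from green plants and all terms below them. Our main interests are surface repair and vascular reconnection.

Before removing anything, we will intersect the proposed deletions with manually curated annotations from all green plants. Direct pruning of this release discards epidermal cell fate specification from Arabidopsis root genes. When it follows "regulates" links, it also discards regulation of vasculature development from a rice gene. Both lie close to our interests, and a deleted term cannot test as enriched.

We will therefore prepare deletion lists with and without those links. The overall frequency of such conflicts is not established, so the overlap we find will determine the procedure.

If few terms overlap, we will read the supporting publications. Annotations will move to a suitable plant term where one exists. Otherwise, sound terms will be exempted and unsupported annotations dropped before pruning.

If many valid annotations overlap, we will instead permit curated plant terms, plant-only terms and all their ancestors. That set brings in animal ancestors and misses unannotated plant terms, so we will inspect it for both.

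Ortholog transfer and enrichment testing will begin once the reviewed set is fixed.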